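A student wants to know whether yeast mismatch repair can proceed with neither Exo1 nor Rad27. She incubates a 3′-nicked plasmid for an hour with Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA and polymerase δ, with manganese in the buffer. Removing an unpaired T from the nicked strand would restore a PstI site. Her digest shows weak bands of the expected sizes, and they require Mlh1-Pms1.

She should add a tube that lacks polymerase and nothing else before claiming repair.

**Question 1. What would this reveal that leaving out Mlh1-Pms1 cannot?**

It reveals fragments made without synthesis. PstI nicks the strand opposite the unpaired T, while Mlh1-Pms1 may nick the T-containing strand a few nucleotides away. Together they break unrepaired DNA. Removing the endonuclease, or its partners Msh2-Msh6, PCNA or RFC, removes this false signal along with real repair.

**Question 2. How should she quantify the result?**

For each linearized, PstI-treated sample, she calculates 100 × fragments / (fragments + full-length linear DNA). She reports both numbers and takes the polymerase-free value away from the complete one. The remainder approximates synthesis-dependent repair. With bands this weak, the correction could change her conclusion.

**Question 3. How can she show that the remainder requires mispair recognition?**

She substitutes Msh2-Msh6(F337A), whose mispair-binding defect should eliminate such repair while leaving strand displacement suppressed. She should not subtract a reaction missing Msh2-Msh6, where polymerase δ may displace more freely and make background look too high.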